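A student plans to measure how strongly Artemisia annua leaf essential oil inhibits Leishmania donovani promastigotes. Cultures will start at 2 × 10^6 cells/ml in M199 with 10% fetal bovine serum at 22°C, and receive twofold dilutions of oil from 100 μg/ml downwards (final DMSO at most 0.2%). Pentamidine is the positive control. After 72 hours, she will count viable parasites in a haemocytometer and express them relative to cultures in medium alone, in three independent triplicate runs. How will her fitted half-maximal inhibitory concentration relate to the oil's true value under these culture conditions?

Let's start with the solvent, since our reference cultures lack it. At 0.2%, DMSO is about 28 mM. Promastigotes generally tolerate 0.5%, with clear inhibition appearing at roughly 1% or more. To shift our curve appreciably, it would have to remove perhaps 10–20% of the parasites, whereas we expect a few percent at most. If it is diluted along with the oil, there is even less near the midpoint.

Next we ask whether growth runs out. With a doubling time of roughly 18–24 hours, we get three or four doublings, reaching about 2–3 × 10^7 cells/ml. That is around the start of the plateau, so slightly inhibited cultures could catch up a little. Hiding 50% inhibition would require a long stall in the controls, which is unlikely here.

Finally, serum binds some terpenes and some evaporate. However, 22°C limits evaporation in closed vessels, and serum binding belongs to the conditions we are measuring.

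We therefore expect her fitted concentration to approximate the oil's true 72-hour value under these conditions, within ordinary counting and dilution error. A 0.2% DMSO control would document the solvent's harmlessness, but is unlikely to change the number.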